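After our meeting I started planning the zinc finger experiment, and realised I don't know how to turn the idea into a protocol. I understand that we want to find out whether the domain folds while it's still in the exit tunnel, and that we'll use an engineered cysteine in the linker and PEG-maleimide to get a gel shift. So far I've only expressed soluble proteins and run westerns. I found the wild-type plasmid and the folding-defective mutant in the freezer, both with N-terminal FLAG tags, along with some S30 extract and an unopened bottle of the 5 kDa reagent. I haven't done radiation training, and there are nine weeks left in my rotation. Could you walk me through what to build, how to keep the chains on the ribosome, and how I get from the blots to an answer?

Build a series of stalled chains and compare labelling with and without zinc. First, check the cysteine position with your supervisor. A linker between the finger and the tRNA stays buried while the finger is inside, so I'd put the reporter in a short linker just N-terminal to the finger, where folding should pull it inward.

For wild type and mutant, make PCR templates with tethers of roughly 15, 20, 25, 30, 35, 50 and 60 residues after the finger. Omit the stop codon to retain the chains. S30 degrades linear DNA and rescues stalled ribosomes, so use transcribed mRNA and an anti-tmRNA oligo, or switch to a PURE system if yields are poor.

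Translate for 15 minutes at 37°C with 50 µM zinc or the chelator TPEN. Pellet through sucrose and resuspend in thiol-free buffer, pH 7.2, with 10 mM magnesium, maintaining zinc or TPEN. Label with fresh 1 mM PEG-maleimide for an hour on ice, then quench with DTT. Run unboiled samples on Bis-Tris gels and blot for FLAG, so no radioactivity is needed.

Identify peptidyl-tRNA by its RNase sensitivity, then plot shifted over total against length. Even outside the tunnel, labelling may differ between constructs or with zinc, so check that each curve levels off at the two longest tethers and divide it by that plateau. Zinc-dependent protection that remains at short tethers, absent in the mutant, supports folding inside. The finger's own cysteines can also label, so include controls without the reporter.

Spend your first fortnight getting the longest construct working.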